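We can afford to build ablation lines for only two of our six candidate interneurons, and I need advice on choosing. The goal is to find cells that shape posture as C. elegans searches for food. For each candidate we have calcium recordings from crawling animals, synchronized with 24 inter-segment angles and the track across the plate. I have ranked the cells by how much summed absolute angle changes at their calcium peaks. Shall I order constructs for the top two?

A crawling worm's posture blends a regular wave with turning, and when either strengthens, the other usually weakens. A cell tied to that exchange could sit last in your ranking because the changes cancel. Ranking by signed angle or phase could overlook it too, so redo the shortlist as follows before ordering.

First, derive principal components, or eigenworms, from pooled wild-type postures containing runs and turns. Apply this one set to all six lines so their scores share a scale.

Next comes the decisive calculation. Project each frame's signed angles θ onto the leading pair, giving a₁ = θ·e₁ and a₂ = θ·e₂. Rebuild the wave as u = a₁e₁ + a₂e₂, and assign everything left over to turning, r = θ − u. Record U = Σ|uᵢ| and T = Σ|rᵢ|. Retain your original total, which U + T will not generally reproduce.

Before trusting those numbers, check that four components capture at least about 85% of the variance, that u travels along the body at a frequency tracking crawling speed, and that T climbs with path curvature. Look through the largest T values for faulty midlines.

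Then set reversals and pauses aside for their own analysis, since their calcium signals could dominate. Within forward runs, average U, T and the total around each cell's peaks, even for cells with almost no overall correlation. Begin with windows of one to two seconds and adapt them to the transients.

Finally, favor cells whose change in either mode repeats across animals, exceeds that from time-shifted traces, and is absent with a calcium-insensitive fluorophore. These checks matter because neural support for such masking is limited to one neuron in food-deprived worms on agarose. Count a rise in U with a fall in T as one finding, and accept that some cells may show neither. Your chosen cells might sense bending or drive it, which these recordings cannot settle.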